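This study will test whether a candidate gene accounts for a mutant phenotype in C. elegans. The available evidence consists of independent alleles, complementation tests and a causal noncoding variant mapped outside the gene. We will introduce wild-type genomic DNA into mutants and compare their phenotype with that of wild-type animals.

The mapped interval will not set the construct boundaries, because mapping misses essential elements that are identical between strains. Our first injection will combine overlapping fosmids, at about 10 ng/µL each, that can recombine to provide roughly 25–40 kb on both sides. We will compare this mixture with individual fosmids, a compact construct and marker alone, using at least three lines each and three assays per line. If only the mixture rescues, we will trim both ends to find the requirement, since these starting distances reflect only one locus.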